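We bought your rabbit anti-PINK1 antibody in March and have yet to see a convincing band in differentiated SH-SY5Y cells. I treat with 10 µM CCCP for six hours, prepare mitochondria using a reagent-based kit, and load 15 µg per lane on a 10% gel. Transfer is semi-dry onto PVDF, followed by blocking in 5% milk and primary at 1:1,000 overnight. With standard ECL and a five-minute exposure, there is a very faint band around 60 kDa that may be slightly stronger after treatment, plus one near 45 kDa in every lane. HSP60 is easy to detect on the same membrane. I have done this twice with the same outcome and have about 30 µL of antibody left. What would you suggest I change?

The faint band could well be full-length PINK1 (about 63 kDa), with sensitivity your main problem. The constant 45 kDa band is probably nonspecific. For the next blot, I would change these together:

- Load 40 to 50 µg and use a high-sensitivity ECL substrate.
- Extend fresh CCCP treatment to 16 to 24 hours, if the cells tolerate it.
- Include cells lysed directly in hot SDS buffer, since PINK1 can degrade during isolation.
- Run treated and untreated HeLa or HEK293 lysates as controls.
- Use 1:500 in 3 mL on a trimmed membrane, which takes only 6 µL.

Loss of the band after PINK1 knockdown would confirm its identity. If the treated control is also blank, send us the images and lot number so we can investigate the antibody.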